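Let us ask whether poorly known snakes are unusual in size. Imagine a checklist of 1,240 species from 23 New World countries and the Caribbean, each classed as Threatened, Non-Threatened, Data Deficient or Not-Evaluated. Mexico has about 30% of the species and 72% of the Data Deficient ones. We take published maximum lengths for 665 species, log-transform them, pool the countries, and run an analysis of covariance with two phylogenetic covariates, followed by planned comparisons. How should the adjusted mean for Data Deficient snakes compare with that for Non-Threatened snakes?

We should expect the adjusted mean to be lower for Data Deficient snakes. Small species are often secretive burrowers or litter dwellers with narrow ranges, known from few specimens, which is just what leaves assessors unable to classify them. Large snakes tend to range widely and get noticed.

We might wonder whether pooling merely disguises a Mexican size difference as a category difference. For that, Mexican snakes would have to be much smaller than their relatives elsewhere, regardless of status. If Non-Threatened species follow the checklist, the Mexican share of our two groups differs by about 40 percentage points. Even supposing Mexican snakes were 20% shorter across the board, we would get a gap of only roughly 9%. We have little reason to suppose even that, since Mexico's fauna runs from threadsnakes to boas and shares its major lineages with neighbouring regions, while our phylogenetic covariates absorb some differences in composition.

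Our planned comparison should therefore find that poorly known snakes are shorter, on average, than those known to be secure.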